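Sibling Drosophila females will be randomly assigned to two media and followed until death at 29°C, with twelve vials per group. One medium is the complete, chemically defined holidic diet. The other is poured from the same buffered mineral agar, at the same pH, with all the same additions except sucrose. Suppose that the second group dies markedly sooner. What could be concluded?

Differences in genetic background can be dismissed, since siblings are allocated at random. A subtler question in any withdrawal experiment is whether something else leaves with the ingredient being studied, because its effects would be assigned to the wrong cause. This arises when flies are moved from food to phosphate-buffered saline agar. Minerals, pH and salt load all change along with calories, and the flies can die sooner than their reserves require, although which change is responsible is unknown.

That confusion needs the media to differ in something beyond the intended omission. These two share their salts, trace metals, buffer and pH, and differ only in sucrose. The ordinary reading therefore stands: omitting sucrose from this diet shortens the life of these females at 29°C. The survival curves should be compared in the usual way and the difference reported.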